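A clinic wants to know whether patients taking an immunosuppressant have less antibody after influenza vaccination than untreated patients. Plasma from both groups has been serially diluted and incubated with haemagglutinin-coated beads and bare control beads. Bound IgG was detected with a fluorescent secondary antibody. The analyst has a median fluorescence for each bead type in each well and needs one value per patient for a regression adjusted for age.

The customary choice is each patient's EC50, which is blind to curve height. To see why, describe the background-subtracted fluorescence at reciprocal dilution d as

y = H / (1 + (d/EC50)^s),

where H is the plateau and s is the slope. If the antigen fixed H for everyone, antibody differences would appear as horizontal shifts, and EC50 would suffice. With polyclonal plasma, H can vary by orders of magnitude, for reasons that remain unsettled.

Now multiply y by any factor k. H becomes kH while EC50 stays put, so a drug effect on height disappears from the regression. In contrast, when d is well below EC50, y approximates H, so a near-plateau reading retains the effect. The area A = ∫ y d(log d) also scales by k.

Therefore, overlay the raw curves. If heights differ widely, integrate over identical limits for all patients, or take log(coated signal / bare signal) near 1/100. Confirm the choice by rank correlation with an independent quantitative assay, because evidence across platforms is lacking. Then regress that score on treatment and age, without interpreting signal ratios as concentration ratios.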